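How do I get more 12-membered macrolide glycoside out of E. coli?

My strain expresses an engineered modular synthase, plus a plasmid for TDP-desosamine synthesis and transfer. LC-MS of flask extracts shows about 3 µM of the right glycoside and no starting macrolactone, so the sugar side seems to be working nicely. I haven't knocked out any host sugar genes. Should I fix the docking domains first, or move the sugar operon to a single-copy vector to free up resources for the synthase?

Best answer: Run one control before doing either. You are assuming that the cells make the same amount of macrolactone with or without the sugar pathway. They can make tens of times less with it, and still show 100% conversion.

**Measure the loss.** Swap the sugar plasmid for an empty vector and grow both strains under identical conditions. In molar units, R = (glycoside + unconverted aglycone) / (empty-vector aglycone). Calibrate each analyte and verify its recovery, because the amino sugar makes them ionize and extract differently. A small R says to work on sugar metabolism. Use 1/R only as a loose guide to the available improvement.

**If R is small, delete the competitors.** This matters most. Host enzymes take TDP-4-keto-6-deoxy-D-glucose away from desosamine synthesis, so knock out any of rmlC, wecDE and vioAB that you have. You still need rmlA and rmlB to form that intermediate. Titre can climb by about an order of magnitude even though there was no spare aglycone to begin with.

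**Widen your assay.** Aim for about 1.5 to 90 µM, reaching 300 µM once you stack modifications. Run your standard dilution with additional 1:10 and 1:100 dilutions.

**Try more sugar gene copies in the knockout.** A chromosomal operon supplemented by a plasmid is a reasonable arrangement. Going to single copy in your current host could instead lose you a third or more of your product.

**Then improve the synthase.** Restoring native docking domains and tuning an editing thioesterase each offer something like one and a half times, which is worth having on top of the sugar gains.

At every stage, use biological triplicates against the immediate parent, pick winners by glycoside concentration, and work out R again.

The reason for the drop is unknown and the evidence covers little beyond one desosamine system, so your comparisons are the real test. Expect less if R is already near one or your host lacks those competing pathways.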